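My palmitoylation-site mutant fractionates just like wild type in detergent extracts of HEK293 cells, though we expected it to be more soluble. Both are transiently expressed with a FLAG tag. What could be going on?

My first suspect is overexpression, which can saturate palmitoylation and produce aggregates, making most of the wild type behave like the mutant. Where the two proteins end up helps narrow it down.

- If both are mostly in the pellet, suspect aggregation or cytoskeletal binding. Use five to ten times less plasmid, topped up with empty vector, and harvest at 18 to 24 hours. Flotation on a 40/30/5% sucrose gradient separates detergent-resistant membranes from aggregates.
- If both pellet on ice but dissolve at 37°C, those extremes may hide weakened association. Compare them at a temperature where wild type just begins to dissolve. Try around 20°C, but pilot a few, since it depends on the system.
- If both are soluble, the wild type may be poorly palmitoylated or the extraction too harsh. Use 0.5 to 1% Triton X-100 for 30 minutes on ice, or try milder Brij 58. Leave out DTT, which can strip palmitate.
- The mutant may still be palmitoylated on other cysteines, which would then need mutating too.
- Palmitate may not control solubility, especially if the protein has a transmembrane segment, another lipid anchor or a strong binding partner.

I'd first repeat at low expression, checking that flotillin is resistant and transferrin receptor is soluble. Alongside, run acyl-RAC on both constructs with and without hydroxylamine to see whether their palmitoylation actually differs.

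If it does and they still fractionate alike, compare localization by anti-FLAG staining. For a peripheral protein, also try a detergent-free spin at 100,000 g for an hour, which tests membrane binding directly.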